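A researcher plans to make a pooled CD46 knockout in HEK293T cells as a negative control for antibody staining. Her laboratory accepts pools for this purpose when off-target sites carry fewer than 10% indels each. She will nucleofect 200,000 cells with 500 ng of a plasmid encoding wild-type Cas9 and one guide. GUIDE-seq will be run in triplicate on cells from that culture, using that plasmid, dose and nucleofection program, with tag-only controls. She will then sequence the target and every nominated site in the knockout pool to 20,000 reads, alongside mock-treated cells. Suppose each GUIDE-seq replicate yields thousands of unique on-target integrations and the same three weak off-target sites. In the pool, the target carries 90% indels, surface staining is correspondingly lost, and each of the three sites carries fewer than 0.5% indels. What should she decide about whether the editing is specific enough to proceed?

An off-target search is useful only if it reflects the editing that produced the pool. Cutting depends on the genome, its accessibility, and how much Cas9 is present for how long, so a search in another cell line or with briefly delivered protein could miss relevant sites. Here the culture, plasmid, dose and nucleofection program all match, which removes that concern.

GUIDE-seq does add a double-stranded tag, which can enter spontaneous breaks as well as those made by Cas9. The tag-only controls account for that background. The tag might also impair delivery or integrate poorly, making a promiscuous guide look clean, but thousands of unique on-target integrations show that cutting and capture both worked. Recovering the same three weak sites in every replicate makes it unlikely that a much stronger site was missed by chance.

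Tag counts are not indel frequencies, which is why she measures the sites directly in the pool, with mock-treated cells to reveal existing variants and sequencing errors. At 20,000 reads, a site at the 10% limit would give about 2,000 edited reads, whereas hers each give fewer than 100. Ordinary sampling error or amplification bias is very unlikely to close a twentyfold gap. Nor can weak editing explain the low numbers, since the same pool has 90% indels at CD46 and has lost staining accordingly.

Very rare cutting could still escape detection, but consider what the cells are for. In a clone, one rare event in the founder is inherited by every cell. In a pool, it is expected to remain in a small minority and have little bearing on a staining control.

She can be confident that the editing meets her laboratory's standard, and she should proceed with the pool.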